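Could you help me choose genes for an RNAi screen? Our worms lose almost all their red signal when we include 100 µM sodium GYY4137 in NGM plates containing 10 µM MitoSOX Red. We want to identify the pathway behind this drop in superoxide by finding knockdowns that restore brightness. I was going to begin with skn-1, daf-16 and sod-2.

First test the reagents without worms, because GYY4137 can quench MitoSOX and your screen may be chasing lost probe. Evidence is limited, so compare dye with donor against dye with vehicle yourself, on seeded plates and in buffer with a superoxide source. Subtract their respective dye-free blanks and divide donor by vehicle. A ratio reliably below one invalidates shared plates.

Next, pilot dye-free treatment followed by three M9 washes and donor-free staining. Choose genes only if a decrease survives that separation and an independent redox sensor supports it.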